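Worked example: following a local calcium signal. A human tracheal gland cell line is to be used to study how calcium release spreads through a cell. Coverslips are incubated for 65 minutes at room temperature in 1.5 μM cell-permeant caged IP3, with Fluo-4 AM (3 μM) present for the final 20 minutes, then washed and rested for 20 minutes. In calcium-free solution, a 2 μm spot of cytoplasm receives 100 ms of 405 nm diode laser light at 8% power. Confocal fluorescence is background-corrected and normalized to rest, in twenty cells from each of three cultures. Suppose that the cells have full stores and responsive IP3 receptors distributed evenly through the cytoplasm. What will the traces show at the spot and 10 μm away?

The trace at the spot will rise sharply during or just after the flash, peak, and decline towards rest over seconds. At 10 μm, the rise will start later and will usually be slower and smaller, with a delay of very roughly a few tenths of a second to a second.

The loaded compound is trapped by removal of its ester groups and stays inactive until light removes the cage. IP3 is therefore most concentrated at the spot, where it opens receptors on the endoplasmic reticulum first. Calcium-free solution does not prevent this response, because the calcium comes from the full internal stores.

Could the flash itself raise calcium? That would require appreciable photodamage, which is mainly a concern with intense or prolonged illumination. A single 100 ms pulse at low diode power is a mild exposure, Fluo-4 absorbs little at 405 nm, and there is essentially no external calcium to enter through a damaged membrane. Released IP3 is the expected cause of the rise.

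As IP3 diffuses outwards it is diluted, while calcium is buffered and pumped away, so the distant site receives a later, weaker stimulus. Calcium also promotes the opening of neighbouring IP3-bound receptors, so in strongly responding cells the signal may travel as a wave and lose little amplitude. Both traces then recover as the receptors close and pumps clear the cytosol.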